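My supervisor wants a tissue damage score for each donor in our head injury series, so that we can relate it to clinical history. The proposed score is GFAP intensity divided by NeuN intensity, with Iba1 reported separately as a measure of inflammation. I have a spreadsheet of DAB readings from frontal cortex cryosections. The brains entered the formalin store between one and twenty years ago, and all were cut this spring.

Before I calculate that ratio, I have to ask what else moves it. Years in formalin can lower NeuN and raise GFAP, so division would amplify the bias and make the earliest donations look most damaged. Iba1 falls too, so they would also look least inflamed. Nissl fades and offers no stable denominator.

First I need the NeuN catalog number. If it is Abcam ab177487, the rabbit monoclonal, readings may be fine at one year and close to background from five onward. No adjustment repairs that. I would restain with mouse ab104224 at 1:5,000 after citrate heat retrieval, because it can detect NeuN in twenty-year cortex. That ability, whatever the clonality, is my criterion, and I'll confirm it at both ends of our storage range.

Then I'll verify that imaging settings were constant, average each donor's fields, and fit each marker against fixation years. I need our own slopes, as labs disagree, particularly about GFAP. The clinical analysis will model markers separately, using duration-matched donors or a duration covariate. The score can wait until then.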